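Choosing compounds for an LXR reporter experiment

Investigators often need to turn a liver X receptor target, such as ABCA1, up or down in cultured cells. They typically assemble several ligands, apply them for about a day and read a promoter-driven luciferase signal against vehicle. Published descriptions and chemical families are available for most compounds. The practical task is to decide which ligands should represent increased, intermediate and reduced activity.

Make that decision from measurements in the cells and medium you will use. Near neighbours in a chemical series can favour different receptor-coregulator complexes, so neither kinship nor an "inverse agonist" designation guarantees suppression. The biphenyl sulfone BE1218 partially stimulates the astrocytoma ABCA1 reporter, whereas GSK2033 and SR9238 depress it. This classification has little independent support and needs rechecking at other promoters and in primary cells.

Obtain concentration-response curves with vehicle and T0901317, then calculate:

Response = 100 × (compound − vehicle)/(T0901317 maximum − vehicle).

A plateau near 100 marks a full agonist, a lower positive plateau a partial agonist, and a negative value a suppressor. Form groups at the working concentration, without ranking differences smaller than replicate error. Begin at or below 1 µM, since some ligands spuriously raise nanoluciferase signals above that, and verify endogenous transcripts and viability.

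For supporting evidence, measure recruitment of the coactivator SRC1 by TR-FRET. Potency at LXRβ is a better guide to ABCA1 potency than that at LXRα, but even complete recruitment may yield only partial induction.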